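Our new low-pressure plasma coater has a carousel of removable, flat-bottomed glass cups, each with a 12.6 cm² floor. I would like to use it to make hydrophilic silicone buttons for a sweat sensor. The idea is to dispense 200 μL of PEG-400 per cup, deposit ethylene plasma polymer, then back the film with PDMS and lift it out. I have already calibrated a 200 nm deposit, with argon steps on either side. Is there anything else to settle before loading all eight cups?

Drain each cup until it holds only about 28–43 mg of PEG, which corresponds to a depth of 20–30 μm. Your proposed dose makes a pool about 160 μm deep. Past roughly 50 μm, even a well-calibrated deposit is likely to leave you with water-repellent buttons. The film corrugates, and it apparently needs its low points resting on the glass to withstand casting.

Activate the cups with Ar/O2 plasma and weigh them individually. Flood each with about 1.3 g of PEG, then rack them with their openings tilted downward at about 35°. Start with an hour under vacuum and reweigh. The gain in grams, multiplied by 10,000 and divided by (1.123 × 12.6), is the depth in micrometres. Let that figure set your draining time. Then coat, and back only those films that look matte from edge to edge.

Small cups hold proportionally more liquid on their walls, so weighing will overstate the depth. The range has not been established for your coater either, so try several draining times and check the rinsed buttons with water drops.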